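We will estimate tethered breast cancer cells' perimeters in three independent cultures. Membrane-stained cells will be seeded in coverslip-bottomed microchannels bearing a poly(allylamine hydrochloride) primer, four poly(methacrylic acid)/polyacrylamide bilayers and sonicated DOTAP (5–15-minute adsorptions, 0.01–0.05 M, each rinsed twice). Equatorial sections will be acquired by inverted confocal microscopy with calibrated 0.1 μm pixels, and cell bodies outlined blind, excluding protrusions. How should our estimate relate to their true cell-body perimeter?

If these perimeters came out wrong despite good calibration and agreement between cultures, I would look for something shared by every image. My first suspect is the coating, since light crosses it in both directions. But a primer, four bilayers and rinsed lipid should be roughly tens of nanometres thick, perhaps a few hundred when swollen, and none absorbs appreciably in the visible. For a cell about 15 μm across, a 5% perimeter error requires displacing the whole edge by nearly 0.4 μm. So thin and transparent a film won't do that, and slight dimming wouldn't move the membrane's intensity peak.

Could I have consistently missed the equator? Blinding wouldn't reveal that. However, sectioning a sphere of radius 7.5 μm a full micrometre off centre shortens its perimeter by only about 1%, so ordinary focusing is adequate.

That leaves the conversion of outlines to lengths. Counting pixel edges would inflate every perimeter, but ordinary smooth or polygonal tracing along the middle of the membrane signal avoids this, particularly with roughly 150 pixels across a cell.

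I therefore expect the estimate to match the true equatorial cell-body perimeter closely, to within roughly a few per cent, with no correction needed for the coating.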